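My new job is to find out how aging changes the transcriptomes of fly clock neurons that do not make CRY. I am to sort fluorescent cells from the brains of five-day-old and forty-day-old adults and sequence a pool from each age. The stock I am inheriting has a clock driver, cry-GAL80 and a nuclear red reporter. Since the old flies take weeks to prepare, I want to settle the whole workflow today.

The sorter will see only fluorescence, so I have to establish which cells are red while they still have their positions. I can't read that from the genotype. There is a known driver pairing in which cry-GAL80 leaves the CRY-positive s-LNvs and DN1as labeled. The fifth lateral neuron is dark in those same flies, so checking one convenient cell won't do.

Too little GAL80 might be the reason, though nobody has shown that, and I don't need the cause to run the test. I'll write out every group the parent driver labels and cross each off only on evidence from stained tissue. At each age, I'll take about ten brains with GAL80 and ten without, all with the same bright, non-stochastic reporter. I'll stain for PER and PDF, hold the microscope settings fixed, and count red nuclei group by group.

Dim cells count as present. Pooling them with my targets could make a difference in cell mixture look like aging. I'll sequence from this stock if only the intended groups remain at both ages, and otherwise I'll rebuild it around a narrower driver.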